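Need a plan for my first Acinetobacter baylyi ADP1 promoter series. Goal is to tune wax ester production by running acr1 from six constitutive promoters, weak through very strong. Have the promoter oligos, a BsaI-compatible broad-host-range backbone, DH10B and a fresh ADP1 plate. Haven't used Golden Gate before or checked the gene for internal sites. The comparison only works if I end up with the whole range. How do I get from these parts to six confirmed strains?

I'd assemble all six in parallel and transform directly into ADP1, with DH10B as backup. The strongest promoters are the likeliest to go missing, because they also fire in E. coli, where excess Acr1 may select for mutants.

1. Check acr1 and the promoters for BsaI sites, removing any in the gene by silent changes. Design distinct, nonpalindromic overhangs and keep one ribosome binding site throughout.
2. Phosphorylate and anneal the oligos. Amplify acr1 with BsaI tails oriented to be cut away.
3. Combine 75 ng backbone, twofold molar inserts, BsaI-HFv2 and T4 ligase in 20 µL of ligase buffer. Run 30 cycles of 37 °C and 16 °C, five minutes each, then five minutes at 60 °C.
4. Add 70 µL of overnight ADP1 and half the reaction to 1 mL LB. Shake for three to six hours at 30 °C and plate selectively. Transform DH10B too, also at 30 °C, since miniprep DNA helps if direct transformation is poor.
5. Restreak four colonies each, including small ones, sequence whole plasmids from ADP1 and freeze immediately. Include an empty-vector strain.

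If the strong constructs keep mutating, integrate all six at one neutral chromosomal site using roughly 1 kb flanks, which keeps dosage comparable. Recheck the promoters after production runs, since a mutated strong one can look like a plateau in wax yield.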